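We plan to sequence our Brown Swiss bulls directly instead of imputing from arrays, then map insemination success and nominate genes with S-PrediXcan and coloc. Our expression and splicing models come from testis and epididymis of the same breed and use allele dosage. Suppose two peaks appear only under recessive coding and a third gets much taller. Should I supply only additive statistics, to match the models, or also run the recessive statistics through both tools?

Run both. For bull fertility in Brown Swiss, recessive statistics yield candidate genes at loci that additive input misses, even with dosage models.

Sequencing won't recover those loci for you, because the loss comes from the coding. Under Hardy-Weinberg proportions, an additive test keeps about 2q/(1+q) of the chi-square signal of a fully recessive allele at frequency q, or a third at q = 0.2. The dosage weights probably stay useful because the same haplotype changes splicing additively while harming fertility mainly in homozygotes.

I would try this first:

1. Beside the additive scan, code reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and as 0/0/1. Require both the minor allele frequency and the tested homozygote frequency to exceed 0.5%.
2. For each variant, keep the recessive coding with the smaller P value. Flip the sign of 1/0/0 effects so that everything refers to the alternate allele.
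3. Run S-PrediXcan on both inputs with identical expression and splicing models from each tissue, requiring zscore_pval < 0.05 and rho_avg > 0.1. Keep Bonferroni-significant hits whose prediction-performance P value is below 0.05 divided by the number of hits.
4. Run coloc.abf on both inputs within ±5 Mb of peaks reaching P < 5×10⁻⁸ in either scan. Keep genes with PP.H4 > 0.8 and PP.H3 < 0.5.
5. If any genes pass only with recessive input, check calibration by repeating steps 1–3 on simulated null traits that preserve relatedness. Use empirical thresholds if the null is inflated.

A peak may give several genes or none. Even with a clean null, a gene may pass just by sharing a long haplotype with the real cause. Take the extra genes that colocalize and survive the null check forward as candidates.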